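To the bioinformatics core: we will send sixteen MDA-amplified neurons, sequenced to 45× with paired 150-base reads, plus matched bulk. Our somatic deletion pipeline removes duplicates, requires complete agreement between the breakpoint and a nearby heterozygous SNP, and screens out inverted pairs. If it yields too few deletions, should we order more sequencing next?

We would first examine "complete agreement". Whenever candidates must meet an ideal to be considered at all, genuine but imperfect ones disappear unseen. In drug-site mapping, insisting that excess drug block labelling by a light-activated analogue can reject real sites, possibly because the analogue binds more tightly.

Here a single discordant read eliminates a deletion, so your neurons would look less mutated than they are, and extra reads cannot cancel that veto.

Real deletion reads sometimes resemble reference through mismapping or mis-clipping, and perfect linkage sacrifices roughly 30% of true events. Ask us to rerun with one tolerated on the deletion haplotype and no supporting reads on the opposite one. We will fit how each cell's candidate rate falls with support, and choose the smallest cutoff that holds estimated artifacts below 10%.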